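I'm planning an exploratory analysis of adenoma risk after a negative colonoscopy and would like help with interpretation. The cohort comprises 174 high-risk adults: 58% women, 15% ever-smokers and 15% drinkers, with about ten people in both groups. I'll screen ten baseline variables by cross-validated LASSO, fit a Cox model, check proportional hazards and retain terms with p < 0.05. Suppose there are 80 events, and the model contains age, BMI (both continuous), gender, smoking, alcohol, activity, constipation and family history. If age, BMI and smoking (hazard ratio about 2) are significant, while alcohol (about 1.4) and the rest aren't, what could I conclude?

The first thing to consider is whether smoking and drinking overlap too much for the model to separate them. You have about 26 people in each group and ten in both, which gives a correlation of roughly 0.27 and inflates standard errors by only about 4%. Gender could add to this, but even if every smoker were male, that correlation would be only about 0.5. Serious instability usually needs correlations nearer 0.8 or above, and age, BMI and activity are unlikely to approach that. Collinearity is therefore an unlikely explanation for your pattern.

Precision matters more. With 80 events and 15% exposed, the standard error of a log hazard ratio is roughly 0.3. That puts the 95% interval at roughly 1.1–3.6 for smoking and 0.8–2.5 for alcohol. You would have only about 20% power to detect a true hazard ratio of 1.4, and the two estimates are not clearly different from each other. Age and BMI, being continuous, draw information from the whole cohort and can reach significance more readily.

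Selecting variables and testing them in the same data also makes p-values optimistic and tends to inflate the surviving effects. Going from ten candidates to eight terms, with ten events per term, is mild selection, so this is a reason for caution about magnitudes and does not undermine an exploratory analysis. Report the full eight-term model with intervals, since refitting only the significant terms would add bias.

You could conclude that, in this high-risk cohort, age, BMI and ever-smoking are associated with adenoma detection after a negative colonoscopy, adjusted for the other included variables. Smoking carries roughly twice the hazard, although that estimate is imprecise. Alcohol and the remaining variables are inconclusive, and the alcohol result is compatible with either no effect or a substantial one. These are reasonable exploratory associations to test in another cohort, without yet implying causation.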